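The Y512A mutant is meant to let people study the CLC-0 chloride channel's fast gate by holding a second, slower gate open. I learn that the slow gate still shuts often. Its brief closures get counted as fast ones, so the calculated opening rate comes out low. What I take from this is that an incompletely suppressed process gets charged to the one being measured.

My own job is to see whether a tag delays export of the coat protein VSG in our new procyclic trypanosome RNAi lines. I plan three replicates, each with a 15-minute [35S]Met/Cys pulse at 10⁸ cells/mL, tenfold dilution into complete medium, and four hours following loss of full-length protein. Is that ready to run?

My rate also depends on a second process being silent, and will absorb whatever survives of it. Labeling is my slow gate. In some lines like mine it outlasts dilution by up to half an hour, for reasons still untested. That hides early loss, and if the tagged line does it more, I'd blame the tag for a delay.

Channel recordists can cut out long closures, but I shouldn't cut my early points, because export is already under way. I need to stop synthesis when the chase begins.

First, then, I'll pilot both lines with and without cycloheximide, starting at 10–100 µg/mL final in prewarmed chase medium. I'll immunoprecipitate cells and medium at 0, 5, 10, 20 and 30 minutes. If either drug-free total climbs, both lines get the lowest dose that prevents it. Only flat totals will justify plain dilution.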